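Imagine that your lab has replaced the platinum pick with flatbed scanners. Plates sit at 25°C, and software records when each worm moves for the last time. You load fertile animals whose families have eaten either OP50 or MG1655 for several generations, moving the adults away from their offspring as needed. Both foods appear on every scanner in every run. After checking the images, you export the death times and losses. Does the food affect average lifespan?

A quick logrank result could tell you that the foods are alike when mean lifespan differs by a day or two. These diets chiefly alter mortality in young adults, and the curves then meet or cross. Late deaths wash out the early signal, however precisely your scanner times them.

So specify a generalized Wilcoxon test beforehand. At each death time, find one group's observed minus expected deaths, O−E, and the variance, V. Calculate Z = Σw(O−E)/√(Σw²V), with w equal to pooled survival, stratifying by run. Early deaths now count most. Publish logrank, where w = 1, beside it.

For effect size, give the gap between Kaplan-Meier means, its confidence interval, and the ages by which three quarters have died. A large logrank p-value cannot show that the gap is small.

The evidence for this timing comes from one laboratory, so pilot it on your scanners. Group deaths by day and plot mortality on a log axis. Lines that start apart and merge support early weighting, whereas parallel lines favor logrank.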